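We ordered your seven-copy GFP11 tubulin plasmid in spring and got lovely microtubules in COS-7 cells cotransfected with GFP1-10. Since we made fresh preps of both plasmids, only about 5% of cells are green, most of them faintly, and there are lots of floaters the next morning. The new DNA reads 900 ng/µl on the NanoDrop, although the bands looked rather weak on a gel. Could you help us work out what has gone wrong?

My best bet is dirty preps. RNA or genomic DNA inflates the NanoDrop reading, so you transfect too little plasmid, while endotoxin could explain the floaters.

Measure both with a dsDNA dye such as Qubit, and run uncut and digested samples. A much lower reading and a low smear suggest RNA. Check the insert size too, since GFP11 repeats can recombine. If it is short, sequence fresh colonies grown in a stable strain at 30°C.

Remake both with an endotoxin-free kit and fresh RNase, without overloading the column. Try 1 µg total per 35 mm dish at 70 to 80% confluence.

If any spring DNA remains, pair each old plasmid with its new partner to find the culprit. If the old pair also fails, thaw fresh cells, test for mycoplasma and replace the transfection reagent.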